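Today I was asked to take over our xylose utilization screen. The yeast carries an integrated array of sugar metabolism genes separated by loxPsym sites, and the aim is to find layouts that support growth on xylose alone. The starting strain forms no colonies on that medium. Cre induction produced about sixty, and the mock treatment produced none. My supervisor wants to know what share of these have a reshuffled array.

I cannot get that share from the plates. The mock treatment establishes only that induction mattered. Within the induced flask, cells that avoided recombination may have fared better than those damaged by it. In stress selections with a synthetic chromosome, unchanged colonies can be the majority. Support for that is slim, and my small array may behave differently, so I have to look.

I will pick colonies at random, run PCR across the array's loxPsym sites, and sequence several with parental patterns. My answer will be p + (1 − p)q, where p is the share changed by PCR and q is the share of sequenced negatives hiding a rearrangement. I will attach counts and uncertainty.

For the repeat, I want growth to require evidence of Cre action. In a ura3 leu2 host, I will put convergent URA3 and LEU2, stripped of start codons, between inverted wild-type loxP sites after one promoter and start codon. Once I have timed induction against switching and viability, I will select on xylose without leucine. Those colonies will still need their arrays checked.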